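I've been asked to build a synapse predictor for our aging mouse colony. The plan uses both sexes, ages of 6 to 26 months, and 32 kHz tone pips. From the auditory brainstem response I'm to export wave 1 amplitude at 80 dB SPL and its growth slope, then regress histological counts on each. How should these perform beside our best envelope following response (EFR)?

Both summaries lean on the top of the stimulus range. Turning up an input to get past one defect risks concealing a second, and a slope that includes those points may inherit the problem.

For me, the first defect is outer hair cell dysfunction and the second is synapse loss. Missing fibers may matter more for softer sounds, though that explanation is unproven. I expect both summaries to trail the EFR, making wave 1 look worse than it is.

What is known, on limited evidence, is that plain amplitude at 60 dB SPL predicts broad loss better than either, even with mixed thresholds, and about as well as the best EFR. I'll export 60, 70 and 80 as separate predictors and cross-validate with each animal's ears kept together. If the oldest mice give faint responses at 60, I'll add averages before raising the level.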